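## When clearing cells seems to do nothing

When you use a drug-activated suicide transgene to test whether cells contribute to tissue repair, a null result may reflect genotype or timing. In young adult male p21-ATTAC mice, one 2 mg/kg dose of AP20187 before skin wounding delays early closure in homozygotes but has no significant effect in heterozygotes. Dosing on day 3 has no significant effect through day 6. Using heterozygotes or waiting days for senescence could therefore lead you to dismiss cells that matter. Results differ between labs, so check this in your own mice.

## Transgene copies and early p21

One possible explanation for the genotype difference is that one copy supplies too little caspase to kill the cells. Another is that both genotypes respond similarly, and small groups reach significance in only one by chance.

The p21 protein appears at wound edges within 3 hours in mice and about 90 minutes in pigs. In pig skin explants, it appears this quickly because cells translate stored mRNA.

## Check depletion before rebreeding

Give 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding, and measure closure on days 1–3. Run heterozygotes alongside homozygotes if you have them, and compare the drug's effect between genotypes directly.

In a separate, full-sized cohort, stain for p21 protein 24 hours after dosing, counting dermis and epidermis separately. Expect partial depletion, as dermal counts can fall without a clear change in keratinocytes.

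## Beyond acute skin wounds

Don't assume that the delay or the genotype difference carries over to higher or repeated doses, other lines or other tissues. Clearing cells can instead improve skin healing in p21-DTA mice, where both the killing mechanism and the dosing differ, and senescent cells can impair bone and muscle repair. Check the early window first in aged skin and chronic wounds.

Heterozygotes are fine when your regimen gives verified, adequate depletion. Late dosing is right for asking what clearing cells does to an established wound, provided you check depletion then too and follow the wound to closure.

## Deciding which mice to breed

If heterozygotes show clear dermal depletion, similar to that in any homozygotes you ran, keep them. Their null closure result may be real, or may reflect small groups or surviving p21-positive cells. If they deplete poorly, try homozygotes first, on the same regimen. If neither genotype shows depletion, examine the group size, drug, dose, delivery and assay. If homozygotes deplete clearly more than heterozygotes, breed homozygotes.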